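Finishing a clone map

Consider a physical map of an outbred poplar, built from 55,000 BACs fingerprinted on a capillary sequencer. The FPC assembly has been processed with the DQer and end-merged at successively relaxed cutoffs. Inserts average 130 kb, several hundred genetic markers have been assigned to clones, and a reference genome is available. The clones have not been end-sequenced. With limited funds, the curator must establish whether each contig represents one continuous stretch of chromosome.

The best starting clue is the share of questionable (Q) clones left in each contig. The DQer only retries contigs at stricter cutoffs, so false joins with strong band sharing, possibly from repeats, survive together with their Q clones. These chimeras form in the initial build, where an audit of weak merges never looks. Most may also withstand rebuilding at 1e-60.

1. For every final contig, calculate Q fraction = Q clones / total clones. Rank the contigs and begin above roughly 20%, or twice the map average. Discount tiny contigs with one Q clone.

2. Add contigs with markers from different linkage groups, Q-rich ones first. Include random low-Q contigs and some late merges, which can also be wrong.

3. End-sequence clones along each candidate, mask repeats and align to the reference. Accept unambiguous, consistently oriented pairs within about twice the mean insert length, here 260 kb. Without a reference, test mapped single-copy markers on several clones from each part.

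4. Declare a chimera when at least two clones anchor to one chromosome and at least two others to another. Look also for distant clusters within a chromosome. Allelic clones can resemble duplications, but they align to the same interval and do not indicate chimerism.

5. Where just one clone disagrees, remove it or correct its marker assignment, and retain the contig. Marker conflicts alone can greatly overstate chimerism.

6. Try separating confirmed chimeras with a stricter rebuild. Split those that resist by hand, following the anchors, and verify that each piece maps to one region.

Q fraction sets the order of inspection and never justifies a split alone. The threshold has thin support, results vary among laboratories, and it may not suit agarose fingerprints. Compare confirmation rates in the high-Q and random samples, then adjust the threshold or widen the search. Where end sequences and a reference already exist, screen every contig computationally.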